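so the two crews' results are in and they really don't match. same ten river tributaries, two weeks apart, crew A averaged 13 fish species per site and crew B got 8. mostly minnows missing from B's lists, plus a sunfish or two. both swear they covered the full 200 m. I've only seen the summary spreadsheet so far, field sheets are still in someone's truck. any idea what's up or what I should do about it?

My best bet is that B caught fewer small fish, through coarser mesh, weaker electrofishing settings or rushing the margins. Next is identification, with B lumping similar minnows and young sunfish, or A oversplitting them. Higher or murkier water on B's dates could also do it. Ask whether A snorkeled while B only seined, too, since in fairly clear, wadeable water a small seine can miss midwater minnows that a snorkeler sees.

Get the field sheets photographed today, and compare total catch, smallest lengths, gear and fishing time. Far fewer small fish suggests a capture problem, while similar numbers under fewer names suggests identification. Check that the spreadsheet didn't drop entries like "minnow sp.", and look up the stream gauge records.

Hold off pooling the results, and have any vouchers or photos independently checked. If it's still unclear, have both crews fish two or three sites on the same day, swapping adjacent reaches and keeping vouchers, then standardize the protocol and resample as needed.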